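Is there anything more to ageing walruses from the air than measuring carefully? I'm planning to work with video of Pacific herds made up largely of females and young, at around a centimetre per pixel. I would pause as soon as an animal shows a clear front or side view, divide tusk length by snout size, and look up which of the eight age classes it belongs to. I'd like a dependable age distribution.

The words that stand out are "as soon as". About half the time there is a better view than the first acceptable one, and remeasuring on an equally good or better frame changes about a third of eight-class ages. Animals move in both directions, but those first assigned to 4–5, 6–9 or 10–15 years tend to start out too young.

Above all, compare many frames of each animal and measure the most perpendicular view. It is slower, but roughly half the animals need more than a single overhead frame to be aged at all.

Next, use 0–2, 3–5 and 6+ years if you can spare the juvenile detail. Only about one assignment in twenty then differs between frames. Single-still placements at 0–2 and 6+ hold up well, whereas about three in ten at 3–5 move up, though that rate isn't well pinned down. If stills are all you have, pool, mention the probable young skew, and don't call a modest 3–5 bulge strong recruitment.

You can test your quicker approach on about 40 animals. Measure the first acceptable frame twice and an independently picked best frame once, shuffling the order and hiding identities and earlier values. If changing frames makes no more difference than repeating a measurement, one still suffices wherever the view is acceptable. If the differences are bigger but symmetric, average several good frames or pool. If the best frames keep giving higher ratios, search for every animal.

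Why would the first frame run young? It is probably because a tusk tipped towards or away from the camera looks shorter. That explanation isn't proven, since measurement noise plus a preference for frames with longer-looking tusks could create the same pattern. Pooling helps in either case.

Choose your frames by viewing angle, and report the three broad groups as your main distribution.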